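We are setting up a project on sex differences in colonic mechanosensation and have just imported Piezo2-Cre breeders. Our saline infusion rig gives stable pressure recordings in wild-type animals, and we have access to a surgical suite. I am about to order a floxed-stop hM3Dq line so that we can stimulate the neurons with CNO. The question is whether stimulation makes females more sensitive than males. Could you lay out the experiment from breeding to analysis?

Leave that line off your order. With hM3Dq in the entire Piezo2 lineage, females die at the 1–3 mg/kg CNO that males tolerate. Doses down to about 0.01 mg/kg and intrathecal delivery both bring breathing trouble, and no safe, effective dose is known. Your most important decision is to put the receptor only in neurons supplying the colon.

1. Breed Piezo2-Cre mice with no hM3Dq allele. Viral injection cannot make a double-transgenic animal safe.
2. Allocate both sexes, with males serving as positive controls.
3. Mix about 5 µL of retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry with 20 µL of saline, adjusting the amount after pilot labeling.
4. Under approved anesthesia and analgesia, inject the muscle wall at four sites along 1 cm of colon, about 3 cm from the anus. Avoid vessels and the lumen.
5. Leave two months for expression.
6. Record baseline pressure amplitude during saline infusion.
7. Give 2 mg/kg CNO intraperitoneally. Breathing should be spared, but observe the first females closely and agree on humane endpoints beforehand.
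8. Record again within one to two hours. Refine this interval with a pilot time course, because it derives from transgenic males.
9. Verify mCherry in the T13–L2 and L6 dorsal root ganglia and its absence in L4. It is sensible to examine vagal and upper thoracic ganglia too.
10. Analyze the sexes separately and test the sex-by-treatment interaction.

Be prepared for males to sensitize while females stay unchanged. With expression verified, that may be biology and is not grounds for raising the dose. To ask whether the channel itself matters in females, consider deleting Piezo2 with Nav1.8-Cre, which can lower their baseline sensitivity.

This guidance rests on limited work from a single laboratory. Modest female effects remain possible, and visceromotor responses to balloon distension could behave differently.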